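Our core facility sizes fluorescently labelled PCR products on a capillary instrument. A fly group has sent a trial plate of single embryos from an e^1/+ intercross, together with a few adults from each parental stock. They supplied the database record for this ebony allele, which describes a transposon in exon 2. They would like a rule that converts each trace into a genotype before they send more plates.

First amplify across the annotated site in the dark homozygous adults, because every calling rule depends on that peak.

A peak's position reports the distance between primers. If wild type gives length L, an insertion of length I gives L + I, or nothing if it is too long. But e^1 stocks can give approximately L. Both chromosomes then yield the same peak, so the mutant quarter and heterozygous half are all called wild type. A labelled transposon primer might add a junction peak, but homozygotes would retain L and resemble heterozygotes. Results are mixed between laboratories, so these adults must decide the matter for this stock.

If they give L, request a cross using e^11, which lacks about 500 bp and makes no detectable Ebony protein despite elevated mRNA. Locate the deletion with overlapping amplicons and sequencing, then flank it. With L = 800 and a suitable size standard, call 800 alone wild type, about 300 alone mutant, and both heterozygous. Set peak thresholds using known heterozygotes, since the shorter product can dominate.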